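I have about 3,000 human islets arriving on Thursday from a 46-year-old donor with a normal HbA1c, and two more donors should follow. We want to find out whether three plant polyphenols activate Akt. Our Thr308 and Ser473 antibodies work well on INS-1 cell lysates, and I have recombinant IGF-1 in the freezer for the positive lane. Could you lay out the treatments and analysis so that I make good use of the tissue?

Cultured donor islets are often insensitive to IGF-1 and insulin, and a normal HbA1c does not rule this out. Their mTOR/S6K1 pathway can stay switched on, possibly from handling stress, and impair the IRS proteins that carry the signal toward Akt. Your positive lane could look like vehicle even at a generous dose. The most useful change is to ease that feedback during stimulation with the insulin sensitizer MSDC-0160.

1. On Thursday, put the islets at 37°C overnight in CMRL-1066 with 10% serum and roughly 5 mM glucose.
2. On Friday, transfer 150 by hand into 1 mL of the same medium per condition. The serum can stay in.
3. Include vehicle, IGF-1 at 100 ng/mL, and MSDC-0160 at 10, 20 and 50 µM, each with and without IGF-1. Pretreat one extra combination sample with the PI3K inhibitor LY294002.
4. Incubate for 90 minutes at 37°C, rinse cold, and sonicate in lysis buffer supplemented with phosphatase and protease inhibitors.
5. Blot both Akt sites, total Akt, phospho-S6 (Ser235/236) and total S6. Express each phospho/total ratio as a fold change over the same donor's vehicle.
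6. Take as your control the lowest-dose combination that clearly outperforms vehicle and IGF-1 alone at both sites. LY294002 should erase that gain. The S6 ratio should go down, and if it holds steady, revisit the sensitizer concentration.
7. Run each polyphenol alone and with IGF-1, since one that relieves the feedback may show nothing without ligand.

Leave lithium out of the control, as it can block the effect. I would also avoid swapping in rapamycin, which washes out poorly and can inhibit the Ser473 kinase mTORC2.

This approach has a small evidence base, and other groups' findings are inconsistent, so treat the first donor as a pilot. Spare two samples for starvation followed by a quick pulse of IGF-1 or vehicle. If IGF-1 by itself works across your donors, you can drop the sensitizer.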